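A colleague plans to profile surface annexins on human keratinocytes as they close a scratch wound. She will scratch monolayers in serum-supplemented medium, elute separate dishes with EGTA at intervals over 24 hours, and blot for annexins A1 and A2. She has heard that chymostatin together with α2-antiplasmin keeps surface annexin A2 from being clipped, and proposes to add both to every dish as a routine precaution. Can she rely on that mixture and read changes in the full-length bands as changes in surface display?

The mixture is worth testing, but its success belongs to a narrower setting than hers. On serum-grown HUV-EC-C endothelial cells, two protease activities cut surface annexin A2 into fragments of about 33 kDa. Without inhibitors the short band accompanies the 36 kDa protein, and either inhibitor alone leaves cleaved material. After EGTA stripping, 24 hours with both in 2% serum keeps the surface protein almost entirely at 36 kDa. Unstripped, wounded keratinocytes might have quite different proteases, and annexin A1 need not follow annexin A2.

She should begin without inhibitors, using scratched and unscratched dishes in her own medium. She can elute with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, lyse the cells straight afterward, and blot the two fractions side by side with a C-terminal antibody for each annexin. If no shorter band appears, the mixture is unnecessary, although a cut very close to the N-terminus could be invisible.

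If one does appear, the essential experiment has four arms, each lasting 24 hours: no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. Single treatments alone could make a real contributor look irrelevant, as a second enzyme can keep the band supplied. She should compare band position and sharpness along with intensity.

She should also blot the medium from every arm. In stripped endothelial cultures the pair increases annexin A2 release and one fragment in the medium, and a similar effect here could distort her time course. Photographing the scratches will show whether the inhibitors alter closure itself.

For each annexin, she should take the simplest treatment that clears the surface fragments, and reject it if changes in release or closure would confound the profile. My recommendation is to run this pilot before adding the mixture to the main experiment.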